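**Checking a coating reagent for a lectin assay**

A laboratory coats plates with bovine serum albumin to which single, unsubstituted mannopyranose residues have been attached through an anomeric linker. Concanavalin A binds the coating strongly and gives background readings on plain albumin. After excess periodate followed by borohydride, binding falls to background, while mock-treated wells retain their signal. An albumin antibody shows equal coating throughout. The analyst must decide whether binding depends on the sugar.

Periodate controls need caution when a protein carries complex glycans. Inner residues without vicinal diols survive oxidation and may become more accessible as outer ones are damaged. One lectin can then gain binding while another loses it, so the treated protein cannot be assumed to lack ligands.

This conjugate carries only single mannose residues. Each has free neighboring hydroxyl groups and is open to cleavage, and there are no inner sugars beneath it. The albumin contributes no complex glycans of its own. Oxidation therefore provides an appropriate negative control, and the ordinary interpretation applies.

Subtract the plain albumin background from each reading, then calculate the periodate-sensitive fraction as 1 − (oxidized signal / mock-treated signal). Because the oxidized wells read at background, this fraction is close to one. The mock treatment shows that handling did not destroy binding, and the antibody shows that the protein stayed on the plate.

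The analyst should report that concanavalin A binding depends on intact mannose, and can use the oxidized, reduced conjugate as the routine negative control.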